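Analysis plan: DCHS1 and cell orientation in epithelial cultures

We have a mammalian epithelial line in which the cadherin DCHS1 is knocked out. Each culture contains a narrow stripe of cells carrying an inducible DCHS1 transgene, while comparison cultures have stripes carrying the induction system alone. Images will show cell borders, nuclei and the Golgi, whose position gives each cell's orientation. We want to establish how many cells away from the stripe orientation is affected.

Express the same transgene in cultures lacking FAT4, the binding partner of DCHS1, and count only shifts that exceed those seen there. Overexpression may disturb distant cells without any DCHS1–FAT4 signalling, so taking the last altered cell as the limit could inflate the range.

1. Prepare four groups from one parental line: DCHS1 knockouts with and without the transgene, and FAT4 knockouts with and without it. Induce all alike. Each knockout needs its own baseline because their resting orientations may differ. The FAT4 pair takes priority over wild-type cultures.

2. Assign distances from cell outlines, counting cells that touch the source as position one. Check for gaps in the stripe, and set aside cells lying between two sources.

3. Score coded images. For each position in each culture, calculate (cells facing toward the stripe − cells facing away)/(all cells, including those facing sideways).

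4. Begin with at least five independent cultures per group. Use their variance to decide how many more a weak effect would require.

5. At each position, calculate (DCHS1 knockout with transgene − its baseline) − (FAT4 knockout with transgene − its baseline), with a confidence interval across cultures. The range is the farthest position with a specific shift in the same direction as position one, provided all intervening positions respond.

6. Verify that FAT4 knockout cells touching the stripe are not clearly reoriented. If they are, the control may still be signalling.

7. Check whether distant cells follow the cell between them and the source. Changes that ignore this neighbour's orientation argue against relay.

The report will state that the subtraction assumes similar nonspecific effects in both knockouts, and that a wide interval leaves weak relay possible. Ranges from fly tissues cannot be assumed here, so position one will show whether these cells respond at all.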